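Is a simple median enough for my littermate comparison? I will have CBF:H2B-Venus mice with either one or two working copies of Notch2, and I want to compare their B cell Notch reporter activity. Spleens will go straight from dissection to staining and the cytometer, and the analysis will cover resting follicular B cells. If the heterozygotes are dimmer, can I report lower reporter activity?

A hasty answer would reject your median on the grounds that dim B cells are misleading in this mouse, and it would be applying that warning to the wrong population.

The trouble arises in mature marginal zone B cells, where about half are Venus-low despite high levels of the Notch target Hes1. It also arises in LPS cultures, where cells further along plasma cell differentiation are more often dim at equal division number. Those are the settings that call for matching and an endogenous target.

You are measuring resting follicular cells directly from the spleen. They show no comparable dimming ex vivo, and they are neither going through rounds of stimulated division nor becoming plasma cells. Whatever links differentiation to dimness, that process is not under way in the cells you are analyzing.

So yes, use the ordinary analysis. Acquire both genotypes with the same settings, take the median Venus of live follicular singlets for each animal, and compare the groups with the mouse as the unit. Report a lower median in heterozygotes as lower Notch reporter activity in follicular B cells.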